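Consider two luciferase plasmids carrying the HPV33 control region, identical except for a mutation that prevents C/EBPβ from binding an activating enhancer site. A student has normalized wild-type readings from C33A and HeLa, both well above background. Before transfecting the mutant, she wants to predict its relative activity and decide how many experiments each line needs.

In a simple model, wild-type signal is W = B(1 + ac). Here B is activity independent of the site, a is the site's potential contribution, and c, between 0 and 1, is the host's ability to realize it. The mutant gives M = B, so M/W = 1/(1 + ac).

Because B cancels, strong expression says nothing about the ratio. Taking a = 3 and c = 1 gives 0.25, about what to expect in HeLa. As c approaches zero, the ratio approaches 1, the expectation for C33A, possibly owing to its BRM and BRG1 deficiency. Overexpressed C/EBPβ might simply raise B, so stimulation cannot establish c.

Replication for 80% power at two-sided 5% is roughly n = 8(s/d)² + 2, with s the standard deviation of log2(M/W) and d = log2(1 + ac). As c vanishes, n grows without limit. Assuming a standard twofold effect hides this dependence.

She should therefore pilot both plasmids in both lines, with a known activating-site mutant, before choosing d. Support for these expectations is limited and inconsistent between laboratories, so the pilot must check them.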